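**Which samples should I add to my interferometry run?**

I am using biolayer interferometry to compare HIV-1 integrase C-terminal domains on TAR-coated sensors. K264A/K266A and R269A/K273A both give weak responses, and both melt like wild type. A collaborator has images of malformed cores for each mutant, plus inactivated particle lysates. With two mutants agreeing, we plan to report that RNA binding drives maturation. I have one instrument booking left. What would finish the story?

Use the booking to measure INI1/SMARCB1 binding. Its acidic Rpt1 domain needs the same integrase residues as TAR, and both your mutants impair the two interactions similarly. Their agreement therefore cannot identify the responsible partner. Melting curves, catalysis and LEDGF binding remain useful controls, but cannot expose this overlap.

1. Prepare His-SUMO-INI1 covering residues 183–304. The 183–265 fragment binds poorly.

2. Measure binding to INI1 and TAR in matching buffer with about 100 mM NaCl. At 500 mM, RNA binding weakens while INI1 binding persists. Titrate wild type to find subsaturating concentrations. The established format is Alpha with GST-tagged domains, so validate your sensors with reference subtraction and the controls below.

3. Run W235F, which should bind both partners, and W235E, which should lose both. Express each response as (mutant − background)/(wild type − background).

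4. With the wild-type domain, compete TAR against INI1 and then reverse their roles. Fit four-parameter dose-response curves. In Alpha, expect similar IC50 values and little effect from an unrelated stem-loop. IC50 values depend on the assay and are not affinities.

5. Verify the result with full-length integrase by pull-down or co-immunoprecipitation. This matters especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. Later, blot the lysates for INI1, loading equal particle amounts.

The deciding question is whether INI1 binding stays near wild type when RNA binding falls, allowing for replicate scatter and the behaviour of W235F. Expect neither mutant to pass.

In that case, your collaborator's images show that a surface used by both partners matters for maturation. To single out RNA, you would need independent evidence or a substitution that separates the functions, and none tested has done so. Depleting INI1 will not resolve it either, because that impairs particle production.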